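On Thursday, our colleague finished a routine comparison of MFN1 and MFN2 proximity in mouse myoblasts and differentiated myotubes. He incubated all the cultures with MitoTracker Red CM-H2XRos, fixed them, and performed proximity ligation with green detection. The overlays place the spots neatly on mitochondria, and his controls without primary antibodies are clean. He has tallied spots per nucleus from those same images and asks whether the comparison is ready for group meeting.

**Review:** The overlays are usable, but the counts need repeating. Preloading this dye can suppress proximity ligation spots, which clean negative controls would not reveal. The loss could also be unequal if differentiation changes membrane potential and therefore uptake.

He should grow duplicate coverslips at each stage and assay them together, counting only those given no MitoTracker. The stained duplicates provide location and mitochondrial content, with immunofluorescence preferred for content if potential differs. Little is known about the size of the loss, but identically imaged duplicates will let him estimate it.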